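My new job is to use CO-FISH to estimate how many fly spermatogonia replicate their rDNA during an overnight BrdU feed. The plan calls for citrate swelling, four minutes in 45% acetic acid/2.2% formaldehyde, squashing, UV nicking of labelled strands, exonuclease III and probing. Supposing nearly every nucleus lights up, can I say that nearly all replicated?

I'm inferring a molecule's history from its state after aggressive handling. Handling can have chemistry of its own, whose products pass for the intended ones. Azide dyes come to mind: supposedly inert without their coupling partners, some can attach directly to a reactive protein cysteine.

My supposedly passive reagent is the fixative. Its acid probably breaks DNA, giving exonuclease a start on unlabelled strands. Nuclei that never replicated could then bind probe, and I'd overestimate the fraction.

So I couldn't say it. Four minutes at 45% can be enough for BrdU-independent signal. I'll keep the timing but switch to 13% acetic acid/4% formaldehyde. Flies given no BrdU will go through everything too, and should show essentially nothing. If they light up, I'll try less acid before counting.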